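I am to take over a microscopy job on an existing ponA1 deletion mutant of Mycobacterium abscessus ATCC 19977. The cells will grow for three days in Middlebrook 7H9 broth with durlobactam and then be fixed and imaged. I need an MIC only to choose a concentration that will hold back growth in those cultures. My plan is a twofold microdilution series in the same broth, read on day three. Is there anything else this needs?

The durlobactam MIC of a mutant like this depends heavily on how it is measured. Losing PonA1 lifts it more than sixteenfold on 7H10 agar at five days, yet no more than twofold in 7H9 at three days. If my job were to decide whether the strain had acquired resistance, I would need agar dilution, and a flat broth result would settle nothing.

But all I need to know is what inhibits a three-day 7H9 culture, and my planned assay measures exactly that. Its medium, duration and liquid format all match the imaging cultures. An agar value would point me toward far more drug than those cultures need.

So I will make the twofold series in duplicate, include drug-free and uninoculated wells, and use the same starting density and temperature as for imaging. The lowest concentration without visible growth is my MIC, which I will write down with its medium and reading time. I am going ahead in broth and choosing the working concentration from that value.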